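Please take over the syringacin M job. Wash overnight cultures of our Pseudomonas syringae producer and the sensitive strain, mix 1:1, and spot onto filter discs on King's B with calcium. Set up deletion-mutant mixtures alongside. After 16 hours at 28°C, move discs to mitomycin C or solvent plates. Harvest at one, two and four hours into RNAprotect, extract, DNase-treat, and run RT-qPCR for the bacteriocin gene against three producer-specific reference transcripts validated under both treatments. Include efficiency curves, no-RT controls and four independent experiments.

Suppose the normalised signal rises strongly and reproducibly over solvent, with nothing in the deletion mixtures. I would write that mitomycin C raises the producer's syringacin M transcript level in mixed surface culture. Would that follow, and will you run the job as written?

In a mixed spot, mitomycin C could change the proportion of the two strains, both through its own toxicity and through bacteriocin killing of the sensitive partner. That would distort a signal normalised to total RNA or a shared housekeeping gene. Your references are producer-specific, however, so target and references move together when the producer's share changes. DNA damage could also shift the references themselves, but you have validated all three under both treatments.

Genomic DNA deserves a thought because damage can induce prophages and alter local copy number, so contamination need not contribute equally to treated and solvent samples. DNase treatment and the no-RT controls address that directly. If extra gene copies produced extra RNA, the transcript level would still have risen. Similarly, mitomycin C might induce a related sequence in either strain that the primers pick up, but the treated deletion mixtures would reveal it. Efficiency curves cover unequal amplification of target and references.

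Induced producers may lyse and lose their RNA before harvest, particularly by four hours. That would preferentially remove the cells expressing most strongly, so it should shrink the rise rather than create one, and the earlier harvests help. Transfer to fresh medium could itself alter expression, but the solvent discs undergo the same move. Uneven drug penetration through the spot would also tend to dilute the response.

The remaining question is how far the claim reaches. These measurements average over the recovered producers, so they cannot distinguish a modest rise in every cell from a large rise in a few. Nor do they establish protein release, killing or a role for the sensitive strain. Your sentence claims none of those things, so it needs no additional experiment.

I will run the job as written. Given a strong, reproducible rise with clean controls, I would be confident that mitomycin C raises the producer's syringacin M transcript level in mixed surface culture, with little risk that an artefact explains it.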